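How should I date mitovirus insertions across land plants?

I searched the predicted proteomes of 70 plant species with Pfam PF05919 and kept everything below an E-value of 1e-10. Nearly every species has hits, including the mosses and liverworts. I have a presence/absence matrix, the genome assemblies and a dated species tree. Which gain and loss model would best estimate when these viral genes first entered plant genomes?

Rebuild the matrix before choosing a model. The alignment behind PF05919 has included reverse transcriptase (RT) relatives, such as intron maturases, which are widespread in plants. Their inheritance could look like one very ancient viral insertion. Lowering the E-value threshold will not reliably remove proteins the profile was trained to recognize.

Make a tree of your release's source alignment and use characterized members to identify the RNA-dependent RNA polymerase (RdRp) and RT groups. Build a profile from each, rescore your hits, and keep those whose RdRp bit score exceeds their RT score. Code near ties as unknown, choosing the margin from known RTs and RdRps withheld from both profiles. If the alignment is clean, skip the split but still compare against RTs.

Next, drop proteins with strong RT BLAST matches or RT-like PalmScan cores. Require two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp.

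Finally, use host flanks to confirm integration and identify shared insertions. Model gains and losses on those loci.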